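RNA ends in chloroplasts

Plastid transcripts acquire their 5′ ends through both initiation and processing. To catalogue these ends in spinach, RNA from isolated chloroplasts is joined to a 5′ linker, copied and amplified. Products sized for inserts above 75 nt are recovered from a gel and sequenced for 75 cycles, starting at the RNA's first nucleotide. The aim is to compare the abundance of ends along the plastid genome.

Electrophoresis enriches for long molecules without excluding short ones, so adapter can appear in perhaps half the reads. Requiring these to align whole would erase genuine ends. Analysis therefore starts by finding and removing 3′ adapter and recording each insert's length. After alignment, unplaced reads are retried as successively shorter exact 5′ prefixes, down to a limit checked with shuffled reads, initially 14–16 nt. Build separate strand-specific end profiles for full-length reads, adapter-confirmed short inserts of each length, and other rescues. A site prominent in one profile may be nearly absent from another.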